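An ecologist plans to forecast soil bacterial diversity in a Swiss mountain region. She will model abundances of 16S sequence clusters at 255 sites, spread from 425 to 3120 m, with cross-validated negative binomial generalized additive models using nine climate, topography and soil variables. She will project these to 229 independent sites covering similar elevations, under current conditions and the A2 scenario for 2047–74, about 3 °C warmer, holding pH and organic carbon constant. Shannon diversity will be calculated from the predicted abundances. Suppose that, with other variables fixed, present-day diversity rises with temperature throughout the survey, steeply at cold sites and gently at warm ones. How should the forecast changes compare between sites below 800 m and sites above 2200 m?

It helps to translate the warming into elevation. At roughly 0.55–0.6 °C per 100 m, 3 °C corresponds to about 500 m of descent. Sites above 2200 m acquire temperatures already sampled above roughly 1700 m, so they move along the steep, well-supported part of your diversity curve.

Sites below 800 m acquire temperatures typical of about 300 m or lower, beyond your lowest site at 425 m. Cross-validation cannot test that range. Each cluster's spline is extrapolated, and the log link can turn rising tails into exponential increases. A few clusters could then dominate and lower Shannon diversity, while warm-adapted newcomers absent from the survey cannot appear. The extrapolation is at most about a fifth of the sampled temperature span. That could erase or reverse a gentle lowland gain, but is unlikely to create one exceeding the steep alpine gain.

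Expect a clear increase above 2200 m and a much smaller change below 800 m, most likely a slight rise or plateau. Report the lowland values as extrapolations, and check them by capping temperature at the sampled maximum and inspecting the dominant clusters. Any lowland decline would not, by itself, be evidence that warming reduces diversity there.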